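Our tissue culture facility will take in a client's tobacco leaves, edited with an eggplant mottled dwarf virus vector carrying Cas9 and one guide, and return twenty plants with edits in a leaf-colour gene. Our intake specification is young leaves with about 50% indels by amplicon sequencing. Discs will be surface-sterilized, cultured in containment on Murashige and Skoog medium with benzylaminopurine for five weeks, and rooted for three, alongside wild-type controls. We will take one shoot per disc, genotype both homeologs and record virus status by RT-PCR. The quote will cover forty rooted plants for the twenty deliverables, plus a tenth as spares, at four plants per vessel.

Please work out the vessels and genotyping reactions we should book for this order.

The arithmetic gives 44 plants in 11 rooting vessels, with 88 genotyping reactions and 44 RT-PCRs, before controls and shoot induction. That assumes half the shoots will be edited, and even then 44 plants would yield twenty only about three times in four.

My larger concern is whether the leaf's editing rate survives regeneration. A reading of 50% could come from heavily edited, infected cells mixed with uninfected, unedited ones. Surface sterilization leaves the virus inside the discs, where it can keep replicating while a few cells found each shoot. If infection impairs bud formation, as is plausible for a dwarfing virus, the first vigorous shoot on each disc will tend to come from unedited cells. You could then root 44 healthy plants and find very few deliverables. Continued Cas9 activity could instead raise the yield, so I am unsure of the outcome, but the intake figure cannot predict it.

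Wild-type controls would not expose this selection, and final RT-PCR would only explain it afterwards. Other worries look smaller. Taking one shoot per disc avoids duplicate clones, genotyping both homeologs catches edits with no visible phenotype, and sucrose in the medium should sustain pale shoots. Extra spares would cover ordinary losses but hardly a collapse in the edited fraction. Suppressing the virus might help, since existing edits would persist without it.

I would book a five-week pilot before fixing the quote, with 24 client discs and four wild-type discs on your standard medium, and the same again with ribavirin at a starting dose of about 20 mg/L. At four discs per vessel, that needs 14 vessels, up to 112 genotyping reactions and 56 RT-PCRs, plus assay controls. Test the shoots before rooting, keep the edited ones towards the twenty, and size the remaining order from the better medium's yield of edited shoots per disc.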